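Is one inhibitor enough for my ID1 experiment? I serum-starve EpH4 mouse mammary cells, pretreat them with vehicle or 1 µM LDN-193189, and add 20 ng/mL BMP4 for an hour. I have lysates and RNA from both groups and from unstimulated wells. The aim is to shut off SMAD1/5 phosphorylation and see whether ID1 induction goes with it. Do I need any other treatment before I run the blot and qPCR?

Your design is fine, so go ahead with the samples you have.

LDN-193189 falls short when TGF-β is what drives SMAD1/5 phosphorylation. Some signal then survives, possibly because TGFBR1 acts on SMAD1/5 held by inhibited ACVR1, and a small amount of SB-431542 is needed to clear it. You are stimulating with BMP4, however. That response runs through BMP type I receptors without needing TGFBR1, and 1 µM LDN-193189 ordinarily blocks it. A second inhibitor would add nothing useful.

Probe for phospho-SMAD1/5, total SMAD1 and a loading control. After normalizing, work out (BMP4 with drug − unstimulated) / (BMP4 with vehicle − unstimulated) for each biological replicate. Expect a value around zero. It may be slightly negative if the drug also suppresses basal BMP signaling.

Then measure ID1 against a stable reference gene in the same three groups. If the phosphorylation and the induction both disappear, you can draw the usual conclusion that the results support a requirement for BMP type I receptor activity. If a strong band persists, check your drug stock and dilution first.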